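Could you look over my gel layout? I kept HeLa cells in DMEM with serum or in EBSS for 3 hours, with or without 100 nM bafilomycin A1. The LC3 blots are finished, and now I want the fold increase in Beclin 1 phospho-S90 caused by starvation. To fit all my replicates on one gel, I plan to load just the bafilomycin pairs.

Load the drug-free pairs first. Your bafilomycin treatment induces S90 phosphorylation even in fed cells, so the proposed layout could understate starvation. Normalize phospho-S90 to total Beclin 1, then divide untreated EBSS by untreated DMEM.

On a second gel, compare DMEM with and without bafilomycin, since the size of this effect is poorly established. N-acetylcysteine prevents it, pointing to reactive oxygen species, though support is limited. To check, pretreat separate fed dishes with 5 mM for 1 hour, add drug or vehicle, and look for loss of the induced band.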